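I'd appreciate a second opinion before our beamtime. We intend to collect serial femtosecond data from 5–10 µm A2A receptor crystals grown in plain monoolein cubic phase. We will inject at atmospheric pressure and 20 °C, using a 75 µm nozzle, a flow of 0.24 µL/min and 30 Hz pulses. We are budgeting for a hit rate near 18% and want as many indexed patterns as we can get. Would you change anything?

Your plan is sound. Running at 20 °C does carry a cost when these crystals are in the cold-tolerant EROCOC17+4/cholesterol matrix, where a 4 °C injector yields nearly twice the indexed patterns. Your matrix, however, is plain monoolein. It can crystallize below about 17 °C, so chilling it would risk disrupted flow and strong lipid diffraction. You are also working at atmospheric pressure, so you do not need the 7.9 or 9.7 MAG that protects monoolein against evaporative cooling in vacuum.

Mix the sample gently until it is uniform, load it, and adjust the sheath gas for a steady stream. Keep the syringes near 20 °C during transport and storage too. During collection, keep the stream aligned, watch for sharp lipid rings and merge as you go to judge when you have enough. At your expected hit rate, you will get roughly 19,000 hits per hour of uninterrupted running, and there is no reason to dilute.

Go ahead at 20 °C with the settings you have chosen.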